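When does a trusted marker stop identifying one cell type?

The mouse driver Slc6a4-Cre is used to ablate thalamic neurons, but at birth it also faintly labels deep cortex. Ablation at that age depletes cortical neurons too, probably directly, although a later reporter map shows no label there.

In adult planarian ovaries, nanos mostly marks germ cells. In hatchlings, many cells in that region express it without a second germ cell marker, piwi-1, and are probably somatic. Counting nanos alone inflates the total.

Each marker takes in extra cells when its setting changes.

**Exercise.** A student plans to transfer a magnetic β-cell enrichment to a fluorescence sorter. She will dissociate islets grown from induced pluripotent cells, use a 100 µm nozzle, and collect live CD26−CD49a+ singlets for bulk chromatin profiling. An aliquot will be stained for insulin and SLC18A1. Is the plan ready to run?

**Solution.** A marker rule is moving to a new setting, where other lineages may meet it. Her gate corresponds to the driver or to nanos, and any additional cells' open chromatin would be assigned to β cells.

With magnetic sorting, δ cells can form about a sixth of the "β" fraction. Evidence across labs is mixed, and a sorter may behave differently, but her stain cannot settle the question.

She should first run a pilot, staining for insulin and somatostatin with DAPI. She should count several hundred well-separated cells and report somatostatin-only cells, divided by all nuclei, as δ carryover.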